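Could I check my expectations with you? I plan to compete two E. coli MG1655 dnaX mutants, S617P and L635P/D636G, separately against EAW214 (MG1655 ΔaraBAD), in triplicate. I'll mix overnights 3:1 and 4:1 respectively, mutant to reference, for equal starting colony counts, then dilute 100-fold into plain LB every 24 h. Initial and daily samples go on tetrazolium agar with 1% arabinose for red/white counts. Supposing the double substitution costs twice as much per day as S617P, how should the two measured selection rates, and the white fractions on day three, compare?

The colour marker sits in your reference: ΔaraBAD colonies are red on tetrazolium arabinose, so your mutants are the whites, and each measured rate includes any fitness effect of that deletion. Could that spoil the comparison? It would have to be a sizeable fraction of the S617P cost. But the competition takes place in plain LB, where arabinose use offers next to no advantage, and the added arabinose only appears on the counting plates, where both strains form colonies. Any small residual effect is also shared by both competitions and cancels from their difference. I'm happy to treat the marker as neutral.

So the double mutant's selection rate should be about twice as negative as that of S617P. Take each rate as the slope of ln(white/red) against days. Your 3:1 and 4:1 mixes set the intercepts, which the day-zero plates will measure.

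From an equal start, with a daily cost s for S617P, the white-to-red ratios on day three will be exp(−3s) and exp(−6s). The double mutant's ratio is therefore the square of the single mutant's, and each white fraction is that ratio divided by one plus the ratio.

For illustration, costs of 0.2 and 0.4 per day give roughly 35% and 23% white, while 0.5 and 1.0 give roughly 18% and 5%. Both fall below half, with the double mutant falling twice as fast on the log-ratio plot.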